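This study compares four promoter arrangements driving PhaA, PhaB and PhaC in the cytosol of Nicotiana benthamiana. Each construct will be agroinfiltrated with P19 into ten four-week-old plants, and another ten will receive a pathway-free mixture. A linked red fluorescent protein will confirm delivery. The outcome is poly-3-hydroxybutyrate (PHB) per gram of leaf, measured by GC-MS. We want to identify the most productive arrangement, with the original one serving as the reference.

The usual harvest at peak fluorescence, on days 3–5, could make all four constructs look inactive because cytosolic PHB accumulates slowly. We will therefore re-infiltrate the same marked patches, including controls, with fresh, identical mixtures on day 5 and harvest on day 13. Leaf damage will be recorded, but fear of toxicity will not bring sampling forward. Ranking will require the reference to exceed the controls and the quantification limit. Because the separate benefits of re-infiltration and extra time are unknown, we will retain both unless a pilot justifies a change.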